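A biochemist would naturally assume that a mutation which stops two proteins pairing makes a good negative control. Yet when the mutated contact motif is fused to the protein as a tail, it can still block the pairing surface, probably because tethering keeps it so close. Something merely weakened can do a great deal while being counted as zero.

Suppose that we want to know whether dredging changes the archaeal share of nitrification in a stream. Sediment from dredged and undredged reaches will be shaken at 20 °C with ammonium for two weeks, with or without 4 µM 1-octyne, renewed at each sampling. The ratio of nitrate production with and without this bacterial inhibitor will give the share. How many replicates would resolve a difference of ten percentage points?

This calculation also counts a suppressed activity as zero, and whatever survives will be credited to something else. Octyne corresponds to the mutation, and continued bacterial oxidation to the tail's remaining grip. Without growth, and with archaea unaffected, the ratio is a + f(1 − a), where a is the archaeal share and f the surviving fraction of bacterial activity. If f differs between reaches, replication will only sharpen a false dredging effect.

Even renewed octyne can leave sediment bacteria with a tenth to over half of their activity, although the evidence is indirect and the reason unknown. Before choosing a sample size, run a pilot for each reach with uninhibited, octyne, acetylene and no-ammonium bottles. Count bacterial and archaeal amoA, the ammonia oxidation marker gene, at the start and end. If bacterial copies rise alongside nitrate under octyne, estimate f for each sediment by fitting all treatments jointly, and base replication on the uncertainty of the corrected shares.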